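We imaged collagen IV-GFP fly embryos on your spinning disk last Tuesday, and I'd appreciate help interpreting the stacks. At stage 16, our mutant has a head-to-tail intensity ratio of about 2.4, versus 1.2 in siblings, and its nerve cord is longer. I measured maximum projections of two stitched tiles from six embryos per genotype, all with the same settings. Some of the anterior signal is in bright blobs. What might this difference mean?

My best bet is that hemocytes aren't spreading properly in your mutant. They originate in the head and deposit collagen IV as they migrate, and the nerve cord needs that coating to condense. Stranded hemocytes would explain the ratio, blobs and long cord together.

I'd consider these causes, in order:

1. Migration has failed. The blobs would be hemocytes crowded anteriorly, with few along the posterior cord. Test this by restoring the gene with srpHemo-GAL4. Stranded cells keep secreting, so excess collagen in the head may hinder condensation on top of any shortage at the tail.
2. Collagen secretion is defective. Hemocytes would be more widely dispersed but unusually bright inside, with faint basement membranes. An ER marker would show retention.
3. Collagen is secreted but poorly assembled. The blobs would lie outside cells, and I'd check laminin next.

The quickest way to separate these is to image stages 13 to 16 with srpHemo-3xmCherry, or stain fixed embryos for Singed and GFP.

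Meanwhile, remeasure your stacks using background-subtracted sum projections of matched depth, because maximum projections exaggerate blobs. Compare head and tail separately to see whether the head gains signal or the tail loses it, excluding autofluorescent yolk and checking for tile shading. For the repeat, aim for about 15 embryos per genotype across three collections, staged by gut shape, since younger embryos also have longer cords.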